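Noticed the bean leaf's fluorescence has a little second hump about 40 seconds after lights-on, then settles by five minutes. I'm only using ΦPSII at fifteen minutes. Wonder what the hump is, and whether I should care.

That's most likely the M peak, a normal part of slow fluorescence induction, and it doesn't matter for your ΦPSII at fifteen minutes.

After lights-on, the proton gradient and its associated quenching build up quickly, while the Calvin cycle takes longer to get going. As electron transport and carbon fixation adjust to each other, PSII centres can briefly become more closed or quenching can ease, so fluorescence rises a little before falling again. A hump at 40 seconds that settles by five minutes fits that well. Its size depends on the light level and the preceding dark period, so expect it to vary between leaves.

Carry on with your protocol, keeping dark adaptation and actinic light consistent. If you want to confirm steady state, take pulses at 12, 15 and 18 minutes on one leaf, since Fm′ can drift even when the trace looks flat. ΦPSII values within about 0.01 to 0.02, with no trend, are fine.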